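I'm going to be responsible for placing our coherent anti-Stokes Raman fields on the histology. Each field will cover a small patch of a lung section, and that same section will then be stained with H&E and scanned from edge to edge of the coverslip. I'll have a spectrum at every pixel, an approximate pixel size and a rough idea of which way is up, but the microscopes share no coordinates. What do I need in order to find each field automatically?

My first thought is to cluster both images and maximize mutual information (MI). But with a small field and a whole scan, MI tends to peak in large background areas. It ignores what labels mean, so tissue on glass can count as agreement even if glass has its own class. I'll use restricted mutual information (RMI), which softly penalizes that pairing and leaves tissue correspondences free. The complete procedure works for this kind of lung image, although the penalty alone has no proven advantage.

First I'll resize the H&E scan to the nominal Raman pixel size. I'll label pixels near the glass color 0, and give evident empty areas in the Raman field the same label. These Raman images can be registered without systematically identifying their background. Then I'll cluster the tissue with k-means++, starting with eight spectral and ten stain clusters.

For each placement I need MI with background included, the fraction b of pixels that are background in both images, and the fraction m that are background in exactly one:

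RMI = MI + m·log(1−α) + b·log(1 + αm/b).

I'll set α = 0.25, keep one logarithm base, and make the last term zero when b = 0.

The search must cover position, rotation and scale. Since orientation and size roughly match, ±30° and 0.8–1.2 will do. Registering the field against itself gives a peak width for each parameter, which becomes my initial grid spacing. I'll score that grid and keep halving the spacing around high scorers.

If I can place a few fields by landmarks, I'll run them at α = 0 and 0.25 with everything else fixed. If RMI succeeds, it stays. If only RMI fails, I'll inspect the masks. If both fail, I'll score the true position, searching more finely if it beats the returned one and otherwise revisiting masks, clusters or field size. Without landmarks, I'll go ahead at 0.25.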